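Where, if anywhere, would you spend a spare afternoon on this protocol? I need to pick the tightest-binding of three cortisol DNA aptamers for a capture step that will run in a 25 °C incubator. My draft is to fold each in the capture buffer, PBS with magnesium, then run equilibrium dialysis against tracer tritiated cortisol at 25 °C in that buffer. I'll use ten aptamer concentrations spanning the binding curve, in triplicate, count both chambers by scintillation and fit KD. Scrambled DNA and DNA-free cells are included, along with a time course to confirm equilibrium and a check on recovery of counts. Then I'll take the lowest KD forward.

The ranking has to hold in PBS with magnesium at 25 °C, and those are the conditions under which the aptamers will be folded and measured. The usual worry that ions or temperature will reorder the candidates between assay and application therefore does not arise. Tritium also leaves cortisol essentially unchanged, whereas a fluorophore or linker could favour one binding pocket over another.

Cortisol is moderately hydrophobic and could stick to the membrane or chamber walls. Counting both chambers measures free and total ligand directly, however, so modest loss does not bias their ratio at equilibrium, and the recovery check would expose serious loss. DNA-free cells reveal any asymmetry between chambers, while scrambled DNA reveals nonspecific association. Slow passage through the membrane is covered by the time course. A Donnan effect is negligible for an uncharged steroid in physiological salt, and an aptamer is far larger than cortisol, so an ordinary low-cutoff membrane separates them readily.

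The fit could mislead if ligand were present at a concentration comparable to KD, but tracer cortisol keeps free aptamer close to total aptamer. Ten concentrations spanning the curve define both midpoint and plateau. A little nonbinding radioactive impurity would mainly lower that plateau, and would do so for all three candidates alike. A partly misfolded aptamer would show a weaker apparent KD, but that is a fair penalty, because the capture step will use the same DNA in the same buffer, and binding per amount of DNA supplied is what counts.

Dialysis gives no dissociation rates, although the stated criterion is tightest binding, and nothing described makes kinetics the deciding property. Triplicates will show whether the candidates differ meaningfully. If two cannot be separated within error, either serves the purpose, and further precision would buy little.

None of these concerns leaves a gap that an extra afternoon would usefully close. Run the protocol as drafted and take the aptamer with the lowest KD forward.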